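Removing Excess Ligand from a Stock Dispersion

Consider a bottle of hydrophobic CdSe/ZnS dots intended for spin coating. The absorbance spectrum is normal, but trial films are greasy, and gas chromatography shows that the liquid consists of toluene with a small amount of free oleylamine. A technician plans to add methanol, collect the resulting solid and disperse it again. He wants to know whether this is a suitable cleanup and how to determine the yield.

Such chromatograms arise when dots have already been separated from their reaction solvent and bottled with a little spare ligand. The toluene evaporates during coating, while the amine stays behind.

Precipitation causes trouble when the aim is to catch dots from octadecene crude on silanized beads. That separation relies on oil remaining as a second liquid under methanol and wetting the beads, since agglomerates alone do not stick. This stock contains no such oil, and toluene mixes completely with methanol. There is no film to preserve, so the technician's plan is appropriate.

Add methanol slowly until the dispersion stays turbid, and centrifuge until the supernatant clears. Pour off the liquid, which carries free amine, and take up the pellet in a known volume of fresh toluene before it dries hard.

For the yield, multiply the dilution-corrected first-exciton absorbance by the final volume and divide by the corresponding value for the starting portion. Recheck amine content and quantum yield before washing again, because further cycles can weaken emission.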